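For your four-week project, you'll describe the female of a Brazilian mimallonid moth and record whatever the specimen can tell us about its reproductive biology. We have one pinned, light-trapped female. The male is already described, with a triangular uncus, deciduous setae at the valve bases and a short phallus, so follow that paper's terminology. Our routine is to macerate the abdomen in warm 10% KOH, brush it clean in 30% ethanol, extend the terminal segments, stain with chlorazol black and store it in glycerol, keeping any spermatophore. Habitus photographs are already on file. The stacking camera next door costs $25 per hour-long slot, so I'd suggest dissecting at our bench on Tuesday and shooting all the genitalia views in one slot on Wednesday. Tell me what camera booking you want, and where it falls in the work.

A single Wednesday slot works if everything worth recording survives Tuesday, so let's consider what this abdomen might hold. A light-trapped female may well have mated. The male's uncus and short phallus help us interpret her anatomy, but give us no reason to change the schedule. His deciduous setae are more interesting, because they detach, and the valve bases press close to her terminal segments during mating. They could simply fall away, but they could also lodge around her ostium or in nearby folds, perhaps even forming a covering. We don't know that they transfer, but if they do, their position is evidence about reproductive biology.

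The habitus photographs are unlikely to resolve that area. Next comes warm KOH, which chitinous setae should survive, although any secretion holding them could dissolve. Brushing would then sweep them into the ethanol with the ordinary scales, and extending the segments could dislodge the remainder. We could end up with an excellent preparation and never know they had been there. Even setae recovered from the dish would have lost their arrangement.

A spermatophore is less of a concern, since it is enclosed in the bursa and our routine already keeps whatever withstands maceration. Staining and a night in glycerol should do the cuticular structures no harm, so Wednesday remains fine for the descriptive views.

We could rely on a look through the bench microscope first, but fine setae can be hard to recognize among her own scales, and stacked images can be reexamined once we understand the anatomy. Finding transferred setae is only a possibility, yet we can be fairly sure cleaning would disturb them, and we have just one female.

Let's book two slots for $50. The first is on Tuesday, before the abdomen is removed or wetted, for ventral and lateral stacks of the untouched tip, after which we save any attached material separately. The second is on Wednesday for the prepared genitalia.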